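No c-fos staining, no activation: that reading fails in mouse hunger neurons. An engineered Gs-coupled receptor can stimulate feeding for days while this standard marker stays flat, for reasons unknown.

Few colonies, little cell fusion: that reading can fail in fungal mating tests. Some mutants fuse normally but yield few doubly drug-resistant colonies, probably because the fused cells cannot grow on. The mechanisms need not match. In each case, an event is judged by a sequel that it doesn't guarantee.

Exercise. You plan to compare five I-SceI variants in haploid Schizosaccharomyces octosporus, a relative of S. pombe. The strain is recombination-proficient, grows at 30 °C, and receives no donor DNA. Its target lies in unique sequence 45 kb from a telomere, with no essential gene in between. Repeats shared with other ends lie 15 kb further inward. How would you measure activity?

Solution. The obvious measure, killing, is another such sequel. Cutting is the event, and death takes the place of staining or outgrowth. Should cut cells survive, active variants will be underrated.

In S. pombe, a break near a dispensable end can heal in nearly every cell. Degradation runs about 19 kb inward to a repeat, which recombines to acquire a new end. Your strain has a similar layout, but rescue in this species is only a suspicion.

Settle it with a pilot using active and inactive enzyme. Measure cutting in the first hours by quantitative PCR across the site, normalised to an uncut locus, and plate in parallel. Efficient cutting with normal plating would rule out survival as a readout. In that case, move the target between essential genes, away from flanking direct repeats, and confirm that cutting kills. Alternatively, score loss of a distal marker, confirming it by PCR and validating the ranking against measured cutting.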